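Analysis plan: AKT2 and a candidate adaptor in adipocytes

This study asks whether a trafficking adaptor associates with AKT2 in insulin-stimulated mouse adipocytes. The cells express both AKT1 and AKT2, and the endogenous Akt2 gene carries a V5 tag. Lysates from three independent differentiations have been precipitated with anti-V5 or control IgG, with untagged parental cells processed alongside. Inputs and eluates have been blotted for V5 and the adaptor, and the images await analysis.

The conventional analysis compares partner signal in the IP with that in the negative controls, and its weakness is that IgG cannot expose an antibody that also captures the bait's paralog. Had we precipitated with an antibody against AKT2 itself, we would need an AKT1 blot and a pulldown from Akt2-knockout lysate. Here capture is through V5, which AKT1 does not carry, so we will use the conventional analysis unchanged.

For each differentiation, we will first confirm that tagged AKT2 was recovered and that tagged and parental inputs contain similar amounts of adaptor. We will then measure the adaptor bands on unsaturated images, subtract local background and express each eluate relative to its input, allowing for the fractions loaded.

We will conclude that the adaptor associates with AKT2 if its recovery in the tagged anti-V5 sample consistently exceeds that in both the IgG and parental samples. All replicates will be shown. The conclusion will not extend to direct binding, or to whether the adaptor can also associate with AKT1.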